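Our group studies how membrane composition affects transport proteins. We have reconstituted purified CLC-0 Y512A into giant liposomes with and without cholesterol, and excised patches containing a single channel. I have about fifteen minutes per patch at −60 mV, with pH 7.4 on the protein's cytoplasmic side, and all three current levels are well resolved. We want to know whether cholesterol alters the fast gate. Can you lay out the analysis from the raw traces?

The crucial job is separating out slow-gate closures. In cell membranes, Y512A still inactivates frequently at this voltage and pH, sometimes for less than 200 ms. Cutting out obvious gaps misses those events, so an effect of cholesterol on inactivation could masquerade as a change in fast opening. Treat each lipid mixture separately.

1. Filter one copy of each trace at about 5 Hz to smooth away fast gating and expose slow closures. Filter another at about 100 Hz and idealize it into levels 0, 1 and 2.
2. Make a semilogarithmic cumulative plot of level 0 dwells. Fit its straight beginning to obtain τ₀. An excess of long dwells signals slow closures.
3. Place the cutoff at 5τ₀, which is 50 ms if τ₀ is 10 ms. You lose under 1% of real fast closures, or about 4% of their time. Refit whenever voltage, chloride, pH or temperature changes.
4. Drop each longer level 0 event completely, including its whole duration and the transitions into and out of it.
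5. Sum the surviving time at each level and compute Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
6. With Nᵢⱼ counting steps from level i to j, compute the opening rate α = (N₀₁ + N₁₂)/(2T₀ + T₁) and closing rate β = (N₂₁ + N₁₀)/(2T₂ + T₁). Correct for missed events if dwells approach the filter's dead time.
7. Verify that occupancies follow (1−Po)², 2Po(1−Po) and Po², and that τ₀ is near 1/(2α). If N₁₂/T₁ clearly exceeds α, slow closures remain.
8. Repeat with cutoffs from 4τ₀ to 10τ₀, and report the spread and the fraction of time excluded.

No threshold catches slow closures as short as fast ones, so fit explicit inactivated states if the checks fail. C212S should be cleaner for your next preparation, although the evidence covers limited conditions. Inspect its 5 Hz traces in your own lipids.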